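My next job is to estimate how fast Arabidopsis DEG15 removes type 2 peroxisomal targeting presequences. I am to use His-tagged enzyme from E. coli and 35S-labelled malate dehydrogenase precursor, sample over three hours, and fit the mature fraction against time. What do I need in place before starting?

I need to know whose rate I would be fitting. Reports have this recombinant enzyme cutting my substrate but neither thiolase nor citrate synthase precursors, and an unrelated protease cutting mine at the same position. Even a perfect curve cannot show specificity.

I'll run endpoints on all three, with buffer and inactive-enzyme lanes. Any negative stays inconclusive unless non-denatured cotyledon extract from wild type, but not from deg15, cleaves that precursor under my conditions. Time courses will wait until my batch matures all three and the negative controls show no product.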